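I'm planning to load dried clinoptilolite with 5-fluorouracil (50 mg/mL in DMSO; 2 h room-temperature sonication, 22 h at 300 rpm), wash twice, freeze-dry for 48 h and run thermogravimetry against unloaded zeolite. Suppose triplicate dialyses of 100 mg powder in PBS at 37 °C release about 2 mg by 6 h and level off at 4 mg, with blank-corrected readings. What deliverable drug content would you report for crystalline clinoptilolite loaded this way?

Your plateau gives 4 mg released from 100 mg of powder, so the question is whether anything undermines either that number or the description of the carrier.

One possibility is that sonication, stirring and freeze-drying damage the framework. To change the description, they would have to make a substantial fraction amorphous. Clinoptilolite is a robust, silica-rich zeolite, and that degree of damage generally takes strong acid or alkali, temperatures of several hundred degrees, or intensive milling. Your treatment may break up aggregates and chip grains, but it should leave the lattice intact.

Residual DMSO is more likely, since it is hard to remove by freeze-drying. It would add to the thermogravimetric mass loss and overlap with water loss and drug decomposition, so the difference from unloaded zeolite could overstate loading. It matters little to your release figure, because dilute DMSO absorbs negligibly near 266 nm, where fluorouracil is normally read, and any retained solvent is simply part of the powder you weigh out.

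I would report about 40 mg of releasable 5-fluorouracil per gram of loaded powder, or 4% by weight, in PBS at 37 °C, with about half released by 6 h. Calling the carrier crystalline clinoptilolite is reasonable. Keep this figure separate from total loading, since some drug may remain bound, and note that release alone does not show whether the drug sat within the channels or on and between the grains.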